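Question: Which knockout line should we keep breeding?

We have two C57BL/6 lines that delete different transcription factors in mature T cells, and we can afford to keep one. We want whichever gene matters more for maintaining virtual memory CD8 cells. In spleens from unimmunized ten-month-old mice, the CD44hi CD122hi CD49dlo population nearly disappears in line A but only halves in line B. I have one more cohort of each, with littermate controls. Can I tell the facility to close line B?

Best answer: Keep both until you know what the surviving cells are. Your gate holds Ly49+ regulatory CD8 T cells alongside virtual memory cells, and the regulatory population peaks at about your animals' age. Their genetic requirements differ: both need Eomes, but only virtual memory cells appear to need T-bet. Line B could have lost almost all its virtual memory cells while keeping its regulatory cells, making it your more selective model.

Stain the next cohort with anti-Ly49C/F/I/H (14B11) in a separate channel. Within live singlet CD3+ CD8β+ cells, draw your existing gate and measure its Ly49+ fraction, f, for each knockout and littermate. Multiply the gate frequency by (1 − f), convert to cells per spleen, and rank the lines by their loss of these Ly49− cells. Count the Ly49+ cells separately, and make sure dimmer CD122 has not simply moved cells outside the gate.

Not every lab sees the same pattern, so check in a fixed aliquot that Helios is concentrated in your Ly49+ cells before giving up either line.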